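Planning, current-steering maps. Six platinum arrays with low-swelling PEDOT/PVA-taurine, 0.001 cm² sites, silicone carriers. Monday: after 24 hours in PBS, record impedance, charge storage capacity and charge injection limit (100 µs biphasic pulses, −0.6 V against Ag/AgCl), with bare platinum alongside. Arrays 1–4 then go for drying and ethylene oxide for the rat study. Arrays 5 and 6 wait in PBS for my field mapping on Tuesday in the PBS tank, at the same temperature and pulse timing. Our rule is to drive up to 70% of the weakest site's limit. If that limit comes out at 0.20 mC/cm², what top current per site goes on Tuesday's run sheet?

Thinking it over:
A limit of 0.20 mC/cm² over 0.001 cm² is 200 nC per phase. Delivered in a 100 µs phase, that corresponds to 2.0 mA, and 70% of it is 1.4 mA. Before writing that down, I should ask whether Monday's measurement still describes the electrodes I'll be driving a day later.

Drying and ethylene oxide could alter a conducting hydrogel by collapsing its network or weakening its hold on the platinum. Protein and tissue would also reduce the usable charge in a rat. But those things happen to arrays 1 to 4. Mine remain wet and go from PBS into PBS, at the same temperature and pulse timing, so neither a sterilisation allowance nor an implant allowance belongs in this calculation.

The extra day of soaking deserves a thought, since hydration changes ion access to the PEDOT and swelling can stress a coating bordered by silicone. However, a thin hydrogel should have taken up nearly all its water during the first 24 hours, and this is a low-swelling formulation. Another day without stimulation is very unlikely to consume a 30% margin. The taurine dopant is attached to the PVA, so rapid washout is not a persuasive concern either.

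Steering means several sites are active together, which changes the field and the voltage lost across the solution. That ohmic drop is separate from the interfacial polarisation behind the −0.6 V criterion, which depends mainly on the charge passing through each site. Splitting a current among neighbours lowers their individual loads, and a ceiling defined per site already covers any site acting as a return. I am also using the pulsed injection limit, so the much larger storage capacity from slow sweeps has not inflated anything.

I'm comfortable that the measurement carries over and that our usual rule needs no further discount. Tuesday's run sheet gets a top current of 1.4 mA per site at 100 µs per phase, equivalent to 140 nC or 0.14 mC/cm².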